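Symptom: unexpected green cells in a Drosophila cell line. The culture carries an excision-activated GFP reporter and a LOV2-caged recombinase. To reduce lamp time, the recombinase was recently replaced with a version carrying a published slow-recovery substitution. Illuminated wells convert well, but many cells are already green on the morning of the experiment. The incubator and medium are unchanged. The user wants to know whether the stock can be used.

Likely cause: the substitution has loosened the cage. Mutations that alter recovery in either direction often raise dark activity, and irreversible excision stores up that leak throughout growth. Subtracting the former construct's background would credit those cells to the lamp.

Check: introduce the parent and mutant into fresh reporter cells. Grow foil-wrapped and illuminated wells for equal times at one temperature. If only the mutant turns green under foil, replace it. If both do, look for stray light or a reporter fault. Do run this check, since the supporting evidence is from one fusion and findings elsewhere vary.

Remedy: screen several substitutions this way, keeping only those that stay quiet in darkness and respond to light. Measure maximal conversion, then report the dark fraction alongside (light − dark)/(ceiling − dark).

Before cutting lamp time, compare survivors with the parent at 10- and 60-second pulse periods and 10–50% illumination. A slower switch should gain most across long gaps, but the gain may be much less than isolated LOV2 suggests.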